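Fluorescent reporters are meant to rank RNA hairpins by how well they silence a target. I read that long reporters can undersell hairpins aimed far from the fluorescent gene, possibly because translation carries on after distant cutting.

I also read that mice with spinal compression can walk worse despite having better motor capacity, probably because they guard painful paws. Swimming, which unloads the paws, helps to separate the two. Both rankings absorb something nobody meant to rank.

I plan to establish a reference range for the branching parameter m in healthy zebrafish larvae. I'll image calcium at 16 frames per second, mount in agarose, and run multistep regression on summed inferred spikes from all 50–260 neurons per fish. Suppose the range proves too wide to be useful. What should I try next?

My individuals will differ in how fully they are observed, and such differences can spread scores even when the underlying property is constant. Cell yield is my target distance or sore paw. Low-yield fish would stretch the range downward, and I'd call that normal variation.

Adding fish won't remove this. Multistep regression can underestimate m when a fixed subset of neurons is summed into slow frames, severely below about 100 in simulations. I'll refit random subsets, plot m against their size, and find the plateau. Then I'll rebuild the range at one count, provisionally 125 or more, omitting fish below it. If yield caused the spread, the range should narrow.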